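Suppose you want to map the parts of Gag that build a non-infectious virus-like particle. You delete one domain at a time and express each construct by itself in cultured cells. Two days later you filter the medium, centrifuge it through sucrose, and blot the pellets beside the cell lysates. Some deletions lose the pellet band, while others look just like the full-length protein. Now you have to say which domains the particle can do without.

Put the producer cells under the electron microscope, above all those whose bands look normal. Those are the mutants you are about to declare competent, yet Gag can reach the pellet in amounts visible by Coomassie without forming any recognizable particle. The likely route, still unproven, is aggregated protein riding on shed membranes.

Fix cells when you collect the medium, and section samples from independent transfections, with full-length and empty-vector controls. You are looking for dense spheres around 100 nm, both budding and free. Those support assembly. Broad, dark patches along the membrane, with no spheres, suggest that it has failed, and you should then inspect the pellet for particles you missed.

Keep your blots. Divide each mutant's pellet-to-lysate ratio by the full-length ratio and multiply by 100, but call that release of pelletable Gag. The word "dispensable" has to wait for pictures of particles.

I have two cautions. The evidence for this trap is slim, so its frequency is unknown. Also, a failed mutant may be misfolded, so failure does not identify an assembly contact.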